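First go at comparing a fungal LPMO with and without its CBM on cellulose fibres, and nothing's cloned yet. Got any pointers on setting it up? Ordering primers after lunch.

Keep the mature N-terminal histidine as residue one, because it binds the copper. Fuse it directly to a signal peptide, with no tag or cloning scar. I'd use Pichia with the native signal, since alpha-factor processing can leave extra residues.

Choose the deletion boundaries from AlphaFold and an alignment, retaining all catalytic-domain disulfides. Order two endpoints: one just before the CBM, and one a few residues past the catalytic fold, since a tight cut may cost stability. A leftover glycosylated linker can hinder some enzymes, inflating the apparent CBM benefit. That may not hold for your LPMO, so compare both deletions on your fibres. Leave all three proteins untagged or use C-terminal Strep tags, since His tags bind copper.

Load with copper, desalt, and start with 1 µM enzyme and 1 mM ascorbate at pH 6 and 40 °C, including controls lacking each. Take time courses at several fibre loadings, say 2, 10 and 50 g/L, because losing the CBM often speeds inactivation and a single endpoint can mislead.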